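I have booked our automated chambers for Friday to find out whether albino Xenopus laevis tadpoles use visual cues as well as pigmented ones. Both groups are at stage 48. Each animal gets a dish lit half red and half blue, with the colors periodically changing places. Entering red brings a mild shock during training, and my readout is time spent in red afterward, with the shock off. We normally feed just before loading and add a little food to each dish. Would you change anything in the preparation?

Keep your preparation as it is, including the food. The visual test that calls for a day without meals is the one in which tadpoles follow a rotating pattern. There, the observer must assign each animal a swimming direction, and satiated animals often stay put and get mistaken for ones that cannot see.

Although your colors change places, you are measuring a learned avoidance through time spent in one region. Nobody has to score a circling direction. Practical experience with this task is that hungry tadpoles fail to learn, so removing food could create the very deficit you are looking for.

Maintain normal meals through Thursday. On Friday, feed both groups directly before loading and put the same amount of food in every dish, enough to last through training. Spread albino and pigmented animals evenly across chambers and sessions, and record each animal's starting color preference. Then train them, run the shock-free test, and compare the change in time spent in red between the groups as you usually would.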